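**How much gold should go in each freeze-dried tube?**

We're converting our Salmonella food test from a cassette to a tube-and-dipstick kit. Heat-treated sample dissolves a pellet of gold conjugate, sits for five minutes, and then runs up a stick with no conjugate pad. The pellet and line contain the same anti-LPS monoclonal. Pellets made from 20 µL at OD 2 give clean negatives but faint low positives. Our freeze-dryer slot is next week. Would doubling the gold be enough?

It might help, but it could also cost you signal, so make a small pilot set first. Your detector has five minutes alone with the very epitopes the line needs. More particles, or more antibody on each, may leave too few available for capture, even on a repetitive antigen with washed conjugate.

Experience varies by lab. Salmonella strips can keep improving until background caps them around OD 4–6, whereas viral strips can do best near 0.5. Both patterns rest on little evidence, so check yours in both directions.

Find the smallest antibody dose that protects OD 1 gold from salt, meaning A540/A620 stays around 3. Conjugate at half, one, one and a half, and twice that dose, making sure you straddle your current coating. Block, wash and reject any batch whose spectrum shows aggregation. From each, dry 20 µL portions at OD 0.5, 1, 2, 4, 6 and 8.

Test at least two tubes per combination with a low positive in food matrix, and two with negative matrix, keeping the five-minute wait. Pick the strongest stable formulation whose negatives stay clear. If it is at an extreme, explore further before filling the dryer.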